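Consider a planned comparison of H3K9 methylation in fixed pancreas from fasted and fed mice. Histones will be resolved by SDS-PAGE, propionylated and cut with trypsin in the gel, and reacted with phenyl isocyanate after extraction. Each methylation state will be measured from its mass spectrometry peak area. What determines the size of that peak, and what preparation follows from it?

Trypsin creates free N-termini, which phenyl isocyanate (PIC) then labels. If a peptide is present in amount N and a fraction f reacts, fN gains 119.0371 Da while (1 − f)N keeps its original mass. Assuming a linear detector response with factor k, the quantified area is A = kfN.

For a given sample and instrument response, a larger peak therefore requires a larger f. The in-solution recipe, 1% PIC for 60 minutes, leaves f appreciably below one for gel-extracted histones. This is an observed shortfall whose cause is unknown.

Only unprotonated amines react, so extract without formic acid and buffer at pH 8.5. The remaining conditions come from experience and cannot be deduced from the equation: 5% PIC for 90 minutes raises f, though not necessarily to one. Since concentration and time both change, either might provide most of the benefit.

Accordingly, under a fume hood, add 3 µl of newly prepared 5% PIC in acetonitrile per 10 µl of buffered peptides, and incubate both groups' samples for 90 minutes at 37 °C.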